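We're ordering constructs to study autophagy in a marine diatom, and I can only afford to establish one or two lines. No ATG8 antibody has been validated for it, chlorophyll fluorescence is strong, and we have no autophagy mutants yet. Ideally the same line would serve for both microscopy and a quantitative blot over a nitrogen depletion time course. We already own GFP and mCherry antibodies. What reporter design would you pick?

I'd pick N-terminally tagged mEGFP-ATG8, using the diatom's own ATG8. One line then offers puncta for imaging and free GFP release for blotting, and a 500 to 530 nm emission window excludes most chlorophyll fluorescence.

1. Use the native promoter or one stable during starvation. Avoid the nitrate reductase promoter, which responds to your treatment.
2. Make the second line the same fusion with the lipidated glycine changed to alanine, as your control for aggregation and autophagy-independent cleavage.
3. Screen several clones for modest expression, imaging wild type alongside.
4. Pilot cleavage with and without concanamycin A, then quantify free GFP over total GFP signal, checking loading by total protein stain.

Choose mCherry-GFP-ATG8 instead if imaging vacuolar delivery matters most, accepting more chlorophyll interference and more complicated blots. Its cleavage product could be free GFP or intact mCherry-GFP near 54 kDa, so check with both antibodies and the alanine control before choosing which to score.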